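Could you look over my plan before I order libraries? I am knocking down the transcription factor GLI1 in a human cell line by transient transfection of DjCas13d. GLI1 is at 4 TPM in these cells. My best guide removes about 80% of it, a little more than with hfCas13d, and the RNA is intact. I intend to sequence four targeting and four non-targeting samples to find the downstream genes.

Go ahead with DjCas13d and your planned comparison. Enzyme choice becomes critical when an abundant target, roughly the top 5% of transcripts, activates enough DjCas13d to cut bystander RNAs and alter hundreds of genes despite intact rRNA. That would call for hfCas13d. At 4 TPM, GLI1 supplies very little trigger, so either enzyme is reasonable and you can keep the better knockdown. Analyse differential expression as usual. Because reports vary among labs and no firm cutoff exists, check in the finished data that Cas13d transcripts held steady with targeting.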